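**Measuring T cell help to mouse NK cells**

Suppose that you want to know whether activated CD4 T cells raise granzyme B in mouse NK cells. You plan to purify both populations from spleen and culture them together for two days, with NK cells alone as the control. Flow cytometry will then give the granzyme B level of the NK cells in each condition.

Most people would first gate on NKp46-positive cells that lack CD3 and CD4. In human cultures, that gate loses real NK cells. After three days with autologous, bead-activated CD4 T cells, roughly 5–40% of healthy-donor NK cells stain for CD3, and many stain dimly for CD4. Only part of the mixed population is then compared with nearly all of the control. Mouse cells may or may not behave alike, so test the gate.

Confirm NK purity, since stray T cells also take up dye. Label the NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and culture them alone and with T cells for two days. Disperse clumps and stain. Set aside events as CD4-bright as T cells, then calculate the fraction of live, CFSE-positive singlets that the conventional gate rejects.

How such losses would affect granzyme B readings has not been established. Keep the conventional gate only if losses stay low and both gates agree in several mice. Otherwise, gate every condition on CFSE, including CD3-positive and CD4-dim cells.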